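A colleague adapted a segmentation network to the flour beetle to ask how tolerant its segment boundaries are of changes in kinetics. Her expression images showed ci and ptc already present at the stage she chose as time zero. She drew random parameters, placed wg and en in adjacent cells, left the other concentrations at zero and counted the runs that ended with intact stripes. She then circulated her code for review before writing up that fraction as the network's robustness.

The review asked for a rerun, because her count mixes networks that cannot hold stripes with networks knocked off course during start-up. Her simulated cells must make the repressor CN from nothing. In the meantime, WG can turn on en in extra cells, and a multistable network can keep that mistake permanently.

The correction belongs inside the sampling loop, since every parameter set implies its own background. She should isolate ci, CI, CN, ptc and PTC in one cell, fix EN and HH at zero, and use a root finder to make all five derivatives vanish. Several guesses will help reveal multiple solutions. Simply integrating is unreliable because this subnetwork can oscillate. The solution becomes the starting value in all cells except the en cells, where these species stay at zero. The stripe seeds are unchanged, and hh still begins at zero.

The success fraction could rise severalfold, although that expectation rests on a fly model. She should run the same draws both ways and report both fractions, noting that starting nearer the target makes the task easier.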